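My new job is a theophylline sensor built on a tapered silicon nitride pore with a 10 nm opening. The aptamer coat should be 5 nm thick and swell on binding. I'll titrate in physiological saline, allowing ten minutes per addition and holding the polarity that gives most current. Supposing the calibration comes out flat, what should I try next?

A flat line would tell me only the sum of whatever binding does at that setting. If one event pushes a readout both up and down, a working device can look dead.

Swelling spreads out the layer's charge and weakens rectification, so the large current shrinks and the small one grows. It probably also lets ions through more easily, lifting both. I would be sitting just where these compete, and might replace a perfectly good aptamer.

So before changing any chemistry, I'll try the low-current branch, where the two should cooperate. That holds for coated pipettes, but needs checking in nitride. I'll sweep from −0.5 to +0.5 V at each concentration and compare fractional changes at both ends. If the smaller current rises with theophylline, and a scrambled sequence does nothing, I'll calibrate there.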